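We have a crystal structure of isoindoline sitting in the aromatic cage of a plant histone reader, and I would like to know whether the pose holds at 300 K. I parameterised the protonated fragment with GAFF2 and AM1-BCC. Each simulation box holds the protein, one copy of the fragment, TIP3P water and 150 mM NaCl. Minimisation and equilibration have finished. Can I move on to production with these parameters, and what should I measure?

Yes, go ahead with your current parameters. Protonated isoindoline can cause trouble as a cosolvent at around 1 M, where copies stack on each other despite their charge, and repulsion between ring centres is added to disperse them. Your box contains a single copy, so it has no partner and that repulsion would have nothing to act on.

Run several replicas with independent velocities. Align on the protein, then follow fragment RMSD, distances to the cage rings and hydrogen bonds. Read any stacking against the cage as ordinary binding.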